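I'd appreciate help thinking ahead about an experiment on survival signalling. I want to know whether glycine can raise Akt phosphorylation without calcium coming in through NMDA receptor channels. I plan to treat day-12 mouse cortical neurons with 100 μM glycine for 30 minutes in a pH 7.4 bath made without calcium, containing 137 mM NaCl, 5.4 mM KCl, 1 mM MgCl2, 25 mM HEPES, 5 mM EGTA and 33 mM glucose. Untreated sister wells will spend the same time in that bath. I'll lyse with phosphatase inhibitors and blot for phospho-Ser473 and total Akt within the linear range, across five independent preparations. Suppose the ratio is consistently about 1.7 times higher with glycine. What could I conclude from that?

I start with what the blot measures, which is the fraction of Akt phosphorylated at Ser473, set by the balance of kinase and phosphatase activity. It says nothing about calcium itself, so that part of the argument rests on the bath.

Could leftover calcium slip past EGTA and enter through NMDA receptors? EGTA does bind slowly, but that matters for brief, local rises near an open channel, whereas this bath has had time to equilibrate. With roughly 10 to 50 μM contaminating calcium and 5 mM EGTA at pH 7.4, I estimate free calcium at around a nanomolar or less. That is below resting cytosolic calcium and about a million times below a normal bath. Meaningful influx would need free calcium orders of magnitude higher, which ordinary carryover cannot supply. Magnesium competes only weakly for EGTA, and it also blocks the channel at resting potential. I can dismiss this route.

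I also wonder whether calcium withdrawal could produce the signal, since it can depolarise neurons and shift basal phosphorylation. But the sister wells get the same exposure, and 100 μM glycine adds negligible osmolarity. If glycine did nothing, or worked only through calcium entry, I would expect a ratio near 1 between the groups. The bath could lower the baseline, so some of the difference might be preserved phosphorylation, but that would still be an effect of glycine.

So I would conclude that, in this bath, glycine raises Akt Ser473 phosphorylation about 1.7-fold over matched controls without needing calcium entry through NMDA receptor channels, or any other extracellular calcium entry. That answers your question. It does not identify the receptor or exclude a role for sodium flux or internal calcium stores. To claim non-ionotropic NMDA receptor signalling as well, I would go on to test strychnine, a pore blocker, and a glycine-site antagonist or GluN1 knockdown.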